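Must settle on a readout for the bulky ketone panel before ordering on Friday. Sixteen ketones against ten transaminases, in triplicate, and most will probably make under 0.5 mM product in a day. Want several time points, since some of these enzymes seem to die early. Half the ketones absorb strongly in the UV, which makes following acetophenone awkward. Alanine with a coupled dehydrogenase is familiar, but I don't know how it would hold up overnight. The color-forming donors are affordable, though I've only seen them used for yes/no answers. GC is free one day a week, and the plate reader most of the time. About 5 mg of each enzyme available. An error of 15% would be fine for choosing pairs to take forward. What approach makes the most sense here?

Use 2-(4-nitrophenyl)ethylamine in sealed plates shaken upside down. Its red precipitate collects on the adhesive as a transparent layer, quantifiable up to about 1 mM product, so you can follow the same wells all day.

1. Set up 200 µL reactions with 10 mM donor, 10 mM ketone if soluble and 20 µM PLP in 50 mM HEPES, pH 7.5. Enzyme at 0.15 mg/mL uses about 1.5 mg of each.
2. Seal with clear adhesive PCR film, read a baseline and shake film side down at 37 °C and 600 rpm.
3. At 1, 3, 8 and 24 hours, read upright at 440 nm, averaging nine positions per well, then invert again. Never replace the film, since it holds the signal.
4. Include 0.1 to 1.0 mM pyruvate standards reacted to completion (about 24 hours), and no-enzyme and no-ketone controls.
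5. Confirm the best pairs by GC, since color measures donor consumption.

Your ketones and any DMSO could affect the layer, so pilot one plate for leaks, linearity, donor acceptance and agreement with GC within 15%.

If that fails, use 250 mM alanine (D for R-selective enzymes). Heat and spin 40 µL aliquots, dilute fivefold into buffered 0.25 mM NADH and read at 340 nm before and after adding lactate dehydrogenase. Alanine's equilibrium is unfavorable, so if fresh enzyme doesn't restart a plateau, retest by GC with pyruvate removal or excess isopropylamine. If ketones swamp that reading, or you need to rank products below about 0.1 mM, detect the pyruvate with pyruvate oxidase, peroxidase and Amplex Red instead.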